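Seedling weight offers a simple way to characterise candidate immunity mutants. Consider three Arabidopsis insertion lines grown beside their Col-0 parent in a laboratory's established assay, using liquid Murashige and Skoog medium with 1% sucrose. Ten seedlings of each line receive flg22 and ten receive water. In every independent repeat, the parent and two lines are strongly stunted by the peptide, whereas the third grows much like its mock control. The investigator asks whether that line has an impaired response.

A missing growth response calls for a second look at the medium when the assay has been moved to a new species. In poppy, for example, 1% sucrose can make responsive cultivars appear insensitive, even while Arabidopsis on the same shelf behaves normally.

Here every plant is Arabidopsis, which responds in the presence of sucrose. The parent shares both the species and the genetic background of the test lines, so its stunting shows that the peptide and the medium are suitable. The protocol needs no change.

Proceed with the ordinary analysis. Within each line and repeat, express inhibition as 100 × (1 − mean treated weight / mean mock weight). Using each line's own mock allows for differences in vigour. To compare a line with Col-0, test the genotype-by-treatment interaction on log weights, with repeat as a block.

If the third line is reproducibly less inhibited, report it as impaired in flg22-induced growth inhibition. The usual follow-up then applies. A reactive oxygen assay shows whether early signalling is also affected, and a second allele or complementation ties the defect to the disrupted gene.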